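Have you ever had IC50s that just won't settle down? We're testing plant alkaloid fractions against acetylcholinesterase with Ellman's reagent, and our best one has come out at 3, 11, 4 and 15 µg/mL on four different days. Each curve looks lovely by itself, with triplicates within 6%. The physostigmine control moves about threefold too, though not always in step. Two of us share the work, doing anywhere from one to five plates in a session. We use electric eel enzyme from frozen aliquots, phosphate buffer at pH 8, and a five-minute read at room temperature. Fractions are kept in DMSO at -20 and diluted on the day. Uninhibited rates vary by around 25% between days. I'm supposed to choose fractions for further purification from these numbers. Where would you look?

I'd look first at how long enzyme and inhibitor sit together before substrate goes in. Physostigmine carbamylates the enzyme over minutes, so its IC50 falls with longer contact, and some of your alkaloids may also act slowly. With two people running one to five plates, that interval could vary widely while each curve still looks excellent.

Next I'd suspect the stocks and dilutions, especially as the control doesn't always move in step. Fractions can precipitate on freezing or in pH 8 buffer, and physostigmine degrades in alkaline solution and light. Triplicates from one dilution series won't reveal any of this. Use single-use aliquots, warm and vortex them, dilute serially in DMSO, and add to buffer just before use. Keep final DMSO identical and at or below 1%, since it inhibits the enzyme.

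Third comes drift in temperature, enzyme activity or substrate, which could explain the 25% variation in rates but is unlikely to give fivefold shifts alone. Hold the assay at 25 °C, dilute enzyme in buffer with 0.1% BSA, and use fresh acetylthiocholine at a fixed concentration.

You can separate these in an afternoon. Using one dilution series each of physostigmine and your best fraction, compare preincubations of 2, 15 and 45 minutes. Then both make independent dilutions and run them on one plate at 15 minutes. Shifts in the first test implicate timing, and disagreement in the second implicates preparation. Either way, adopt a timed 15-minute preincubation and stagger the plates. Include enzyme-free blanks, because plant fractions can be coloured or react with DTNB.

For now, treat fractions within about fivefold as tied, and don't normalise to physostigmine. Rerun the contenders side by side on three days and rank by geometric mean IC50, aiming for agreement within twofold. If they remain tied, choose those with more material and simpler chromatograms.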